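Match the tracer to your solute when comparing electro-osmosis in gels

In dilute crosslinked gelatin gels, apparent electro-osmotic mobility depends on the size of the neutral tracer. Expect a large dextran to move about half as fast as a small one in plain gelatin, but about 1.5 times as fast as the small one in gelatin-polyacrylate. A small tracer can therefore understate the blend's advantage for large molecules about threefold. Your best bet is a tracer near the size of the solute you want to deliver.

Negatively charged polymers such as polyacrylate raise mobility overall, but the opposite size trends do not come from a like-for-like test of charge. Polyacrylate replaces some of the gelatin, so lower gelatin content or altered crosslinking could also be responsible for the reversal.

One possible explanation is that gelatin sieves large molecules while polyacrylate leaves wider pores, though that alone would not make large tracers outrun small ones. Alternatively, the tracers may differ in residual charge or in how well their diffusion is subtracted.

Results differ between labs, so if you need to apply one between-gel ratio across solute sizes, check it by running small and solute-sized tracers side by side in your own gels. Use one ratio over that range only if the ratios agree within error.

Measure mobility as follows.

1. Choose neutral fluorescent dextrans that cover your solute's size. A workable set is 3, 10 and 70 kDa, each at 100 µM.
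2. Use your intended medium. In gelatin, expect mobility to be a little over half as high in serum-containing culture medium as in buffered saline.
3. Measure each gel's resistance R, and recheck it during long runs. For current I and channel length L, the field is E = IR/L. About 1 V/mm is workable in channels 0.4 mm deep, but may overheat thicker gels.
4. Track the dye front's velocity with the field on, then for an equal time with it off to estimate diffusion. Calculate apparent mobility as μ = (v_on − v_off)/E, using at least three channels per gel.
5. Check the tracers for residual charge, and report size-dependent mobility as tracer transport rather than fluid velocity.

This pattern holds for 3 versus 70 kDa Texas Red dextrans in transglutaminase-crosslinked gels of 2% gelatin or 1.5% gelatin with 0.5% polyacrylate. Intermediate sizes may not fall in between, and you should check before relying on it with other polymers or concentrations. A small tracer is still appropriate for similarly small neutral solutes. Charged solutes also undergo electrophoresis, which neutral tracers do not capture.

By default, compare gels with a solute-sized tracer in your intended medium, and report a separate ratio for each size.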